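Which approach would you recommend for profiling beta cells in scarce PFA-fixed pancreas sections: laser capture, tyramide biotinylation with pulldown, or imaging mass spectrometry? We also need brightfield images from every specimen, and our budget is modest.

I'd use tyramide biotinylation with pulldown, since it targets beta cells in fixed tissue without specialized equipment. Start with a validated insulin antibody, an HRP secondary and 5 to 10 minutes of biotin tyramide. Expect a profile weighted toward proteins near the granules.

For brightfield, quench residual HRP, develop one labeled section per specimen with ABC and Deep Space Black, and image it in buffer without permanent mounting. It can then rejoin that specimen's other sections, since hot SDS probably strips the avidin off the biotin. Reverse the crosslinks by heating in 4% SDS and Tris at 99 °C for an hour, and dilute before streptavidin capture. Pilot on spare tissue to find your minimum input and confirm that stained and unstained pancreas give similar profiles at that scale. Include a no-primary control because pancreas contains endogenous biotin.

Laser capture is better if you have only one or two sections each and an affordable low-input proteomics core, though you'll collect mixed islet cells. Imaging mass spectrometry suits mapping hormone peptides but identifies far fewer proteins.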